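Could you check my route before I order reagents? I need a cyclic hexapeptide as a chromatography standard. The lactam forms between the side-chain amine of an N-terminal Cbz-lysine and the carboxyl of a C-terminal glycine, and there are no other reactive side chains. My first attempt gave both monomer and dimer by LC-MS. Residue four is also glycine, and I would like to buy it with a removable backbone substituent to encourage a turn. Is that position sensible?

A cyclization yield reflects both how readily the chain folds and how easily its electrophile can be reached. A bulky 2,4-dimethoxybenzyl (Dmb) group can help the first while harming the second. That probably explains why it can block phosphonate closure of lysine-derived lactams when it sits beside the aldehyde, and why it belongs on the ε-nitrogen in those precursors.

Your substituent will be on residue four, two residues from the activated carboxyl, so neither reacting end is crowded. Go ahead with that position.

Build the chain using Dmb-glycine, and double-couple the next residue onto its hindered nitrogen. Use 2-chlorotrityl resin and mild cleavage so that Dmb survives, with lysine side-chain protection that comes off without strong acid. Once both reacting ends are free, add the peptide slowly to PyAOP and DIPEA in DMF, finishing near 1 mM.

The gain depends on the peptide, so compare the monomer-to-dimer ratio with your unsubstituted material on a small scale. Then remove Dmb with TFA and a scavenger, purify, and confirm the mass.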